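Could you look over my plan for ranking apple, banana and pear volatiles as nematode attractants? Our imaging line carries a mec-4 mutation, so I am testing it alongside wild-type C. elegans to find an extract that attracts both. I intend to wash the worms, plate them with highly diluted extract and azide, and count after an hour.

Expect washing to clump your mec-4 line for about 15 minutes while the fruit volatiles fade, which could make good attractants look weak. Ignoring worms at the center cannot undo that delay.

Plate both lines on plain agar for 15 minutes, and check that they separate, since alleles may differ. Then spot extract and solvent, adding azide to both 5 minutes later. After a fixed time beyond 2 hours, count only worms trapped at the spots, and rank extracts by (extract − solvent) / (extract + solvent).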